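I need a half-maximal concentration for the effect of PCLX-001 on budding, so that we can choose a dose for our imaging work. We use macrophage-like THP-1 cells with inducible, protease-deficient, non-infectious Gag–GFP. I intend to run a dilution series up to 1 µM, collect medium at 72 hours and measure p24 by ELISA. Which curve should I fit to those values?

Fit pelleted Gag instead. In this line, 1 µM roughly triples supernatant p24 while particle release becomes undetectable, so an ELISA curve can point the wrong way.

Clear each medium, ultracentrifuge it through 20% sucrose and blot the pellet for Gag within the linear range. Confirm recovery with a treated sample spiked with vehicle supernatant, and record empty lanes as below detection. Express the bands relative to vehicle, fit a four-parameter inhibition curve against log dose, and choose your imaging concentration from that.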